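Dear student,

At pH 5, a dimethylaminoethyl acrylate polymer can lose several percent of its side chains within days. Extrapolating from neutral solution by the rule for simple esters would promise months. The rule probably fails because amino groups along the chain change the conditions around each bond.

Poly(lactic acid) sets a related trap. In the pure plastic, crystallization temperature tells you the crystal form. Add polyethylene glycol and another form grows at that temperature, so the customary calculation inflates crystallinity. Both inferences treat a new material as though it were the reference. That brings me to your plan.

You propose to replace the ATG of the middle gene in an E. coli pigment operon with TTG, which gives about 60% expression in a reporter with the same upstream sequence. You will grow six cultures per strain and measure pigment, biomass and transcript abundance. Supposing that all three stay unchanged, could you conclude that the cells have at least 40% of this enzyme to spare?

Your reduction is inferred from another context, so it assumes that your gene resembles the reference. The reporter is your simple ester and your pure plastic, and “60%” is the number carried across. On your gene, TTG might work nearly as well as ATG, probably owing to folding or nearby starts. You would then claim spare capacity without having removed any enzyme. Unchanged mRNA can't tell you, since protein can even rise after such a swap.

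Start-codon strengths can differ severalfold between genes, even for the common starts, and the ranking of codons can change. Please inspect the first few codons for other in-frame starts, randomize this gene's start to NNN, and screen about 100 colonies for pigment. Sequence and rebuild variants that retain full output, and measure their enzyme protein against the parent before calling any of them turned down.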